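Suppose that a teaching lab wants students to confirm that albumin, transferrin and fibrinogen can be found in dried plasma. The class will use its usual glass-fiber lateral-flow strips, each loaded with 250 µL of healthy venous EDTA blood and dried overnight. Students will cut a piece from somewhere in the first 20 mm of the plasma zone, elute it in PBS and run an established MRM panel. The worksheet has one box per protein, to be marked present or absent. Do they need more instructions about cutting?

Think about when the position of the scissors changes an answer. On these strips, you get nearly twice as much protein from a given area in the 5 mm bordering the red cells as from the 15 mm beyond. If two students were comparing amounts, one could appear to have much more transferrin simply by cutting closer. For that exercise, we would have everyone take the 5 to 20 mm piece and then correct for total protein.

Now look at the worksheet. It asks only whether each protein is there. With this blood and this preparation, the proteins you can detect beside the red cells are also detectable farther along that stretch. One student will see a taller peak and another a shorter one, and both will tick the same box. We don't need to explain the uneven yield to be confident of that, and a total protein correction would add nothing to the answer.

So leave the instructions as they are. Let the students cut anywhere in those 20 mm and apply the usual peak identification criteria.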